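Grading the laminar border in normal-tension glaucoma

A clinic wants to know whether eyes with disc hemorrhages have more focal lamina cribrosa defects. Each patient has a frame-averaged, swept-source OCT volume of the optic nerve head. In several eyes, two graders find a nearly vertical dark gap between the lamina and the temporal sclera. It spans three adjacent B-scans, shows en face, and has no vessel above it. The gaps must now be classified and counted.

Before counting these gaps as disinsertions, test whether they survive polarization-independent imaging. Conventional OCT detects only light matching the polarization of its reference beam. Birefringent scleral collagen alters that polarization, so intact tissue can look dark across slices, en face, and after averaging.

1. Confirm that the scanner has polarization-diversity detection, which swept-source operation does not guarantee. Otherwise, acquire a dense volume on one that does.
2. With reference powers balanced, use the orthogonal complex signals to reconstruct |E1 + E2|², which mimics conventional OCT, and |E1|² + |E2|², which is polarization-independent.
3. Find the original gap in the first image, so that a mismatched slice cannot mislead you.
4. Inspect the same slice in the second. Filling indicates artifact, while persistence without shadowing supports a defect. Confirm on paired en face views.

If rescanning is impossible, name the device and report "suspected focal defect, birefringence artifact not excluded." Count marginal gaps separately from central holes, and see whether the hemorrhage association survives reclassifying some. Most defects will probably persist, but the evidence is too thin to supply a correction factor.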